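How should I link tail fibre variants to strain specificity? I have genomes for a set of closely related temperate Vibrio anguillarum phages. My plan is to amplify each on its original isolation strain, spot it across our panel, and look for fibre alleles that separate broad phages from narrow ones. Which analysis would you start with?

Most people would correlate alleles with the spot table straight away. However, the amplification strain can change these phages' apparent breadth severalfold, even between purified stocks with identical genomes, so you could wrongly credit a fibre. The likelier explanation is a non-genetic feature supplied by the host, perhaps methylation, with a co-purifying phage or tail-like particle as runner-up.

Grow every phage on at least two strains, shared across the set where possible. Score each stock separately at equal titre, diluting to distinguish plaques from inhibition. Then compare alleles only among stocks made on the same strain.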